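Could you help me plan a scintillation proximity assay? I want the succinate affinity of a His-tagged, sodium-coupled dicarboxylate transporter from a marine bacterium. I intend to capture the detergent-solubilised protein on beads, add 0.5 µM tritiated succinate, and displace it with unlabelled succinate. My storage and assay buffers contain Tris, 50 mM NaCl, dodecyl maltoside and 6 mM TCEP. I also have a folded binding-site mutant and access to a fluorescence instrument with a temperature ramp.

Change the reductant before you use any beads. TCEP carries three carboxylates and would outnumber your tracer 12,000 times. Although bulky, it may present two of them to the succinate site, leaving you with almost no specific counts or a misleadingly weak affinity.

1. List every ingredient with at least two acidic groups, including anything left from purification. Regard those at millimolar levels as inhibitors until tested, although some will prove harmless.
2. Exchange the protein into reductant-free buffer. If it needs a reductant, try 5 mM β-mercaptoethanol or 0.5 mM TCEP at most, checking bead compatibility.
3. Measure tracer binding at 0, 0.1, 0.5, 2 and 6 mM TCEP, with protein-free beads at each level. Match sodium, potassium and final pH, since the hydrochloride acidifies buffers. Choose a level that leaves specific binding intact.
4. Test 6 mM β-mercaptoethanol alongside. Loss of signal with TCEP alone argues against a redox effect, as would inhibition of an active cysteine-free variant.
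5. Look for direct binding by melting the protein with and without 10 mM neutralised TCEP, using succinate as a positive control. Keep your 50 mM sodium, because very little sodium or high salt can hide shifts. Stabilisation suggests binding but does not give an affinity.
6. If you use CPM dye, include blanks without protein, as TCEP increases its background. Try 8 µg protein per 50 µl if the transition is obscured.
7. Melt your mutant in the same way. A much reduced TCEP shift points to the substrate site.

This behaviour is known from just one transporter, and how TCEP binds is unresolved. Call it competitive only if more succinate overcomes it at verified pH. Then run your displacement curve in the buffer that passed step 3.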